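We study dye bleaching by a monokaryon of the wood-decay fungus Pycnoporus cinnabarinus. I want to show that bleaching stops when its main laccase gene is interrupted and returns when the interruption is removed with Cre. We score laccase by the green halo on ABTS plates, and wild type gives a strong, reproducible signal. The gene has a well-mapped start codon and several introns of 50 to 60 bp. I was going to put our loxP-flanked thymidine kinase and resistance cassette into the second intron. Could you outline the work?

Put the cassette just upstream of the start codon instead. Your argument depends on activity returning, and Cre leaves a 34 bp loxP plus any cloning sequence outside the sites. In introns as short as yours, that scar can substantially impair a gene even when the donor, branch point and acceptor survive. A hairpin disturbing splicing is a plausible but unproven cause. You could get perfect excision and still see weak halos. The full cassette can silence the gene from either position, but the upstream scar can be nearly harmless.

1. Make the homology arms meet about 7 bp before the start codon, deleting nothing. This separates the promoter from the coding sequence while keeping the bases beside the start codon native.
2. Arrange the loxP sites as direct repeats. Write out the excised allele, remove unnecessary cloning sequence, and choose an orientation that adds no start codon.
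3. Purify a correctly targeted transformant and confirm that it has lost the halo.
4. Treat its protoplasts with Cre protein and select on fluorodeoxyuridine, alongside a control without Cre. About 60 µg/L is a starting concentration from another species, so first establish what stops your disrupted strain.
5. Genotype with two flanking primers and one within the cassette, designed to distinguish all three alleles. The excised product is the wild-type length plus the scar, which separates real restoration from surviving wild-type nuclei. Repurify colonies that show both excised and cassette bands.
6. Grow several confirmed excisants, wild type and the disrupted parent from equal plugs. Record when halos appear and how strong they become, then fix the scoring day and threshold before testing dyes.

Treat the last step as your check on the site. The advice rests on limited visual evidence from a pigment gene, results from other labs are mixed, and your gene may be more sensitive upstream.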